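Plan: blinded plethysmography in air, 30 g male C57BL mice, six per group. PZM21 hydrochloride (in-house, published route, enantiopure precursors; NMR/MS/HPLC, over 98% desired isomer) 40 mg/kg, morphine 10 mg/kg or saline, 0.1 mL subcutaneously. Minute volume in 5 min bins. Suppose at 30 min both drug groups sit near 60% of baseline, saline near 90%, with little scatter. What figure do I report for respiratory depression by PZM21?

I start with what the chamber senses: pressure or flow changes from breathing, converted to rate and tidal volume. Minute volume also falls when a mouse stops exploring, so could settling explain this? If PZM21 were inert, I would expect its group to sit with saline near 90%. Habituation therefore accounts for about ten points of the forty-point fall. Drug-induced quietness or lower metabolism could contribute, which limits claims about respiratory drive, but ventilation would still be reduced.

Could something else in an in-house batch give the same signal? If I take the unwanted material as 2%, that is 0.8 mg/kg. To match 10 mg/kg morphine, it would all have to be one compound roughly twelve times as potent, and a trace contaminant would need to be far stronger. The likeliest minor components are stereoisomers and synthetic leftovers, and I have no reason to expect such potency from them. With enantiopure precursors and NMR, MS and HPLC characterisation, PZM21 itself is much the likeliest cause.

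I would report that PZM21 at 40 mg/kg subcutaneously reduced minute volume by about 33% relative to saline at 30 minutes in mice breathing air, calculated as 1 − 60/90. Alongside that I would give the underlying values, 60% versus 90% of baseline, a difference of 30 percentage points, with a confidence interval from the individual animals. The depression was similar to that from 10 mg/kg morphine at this time point.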